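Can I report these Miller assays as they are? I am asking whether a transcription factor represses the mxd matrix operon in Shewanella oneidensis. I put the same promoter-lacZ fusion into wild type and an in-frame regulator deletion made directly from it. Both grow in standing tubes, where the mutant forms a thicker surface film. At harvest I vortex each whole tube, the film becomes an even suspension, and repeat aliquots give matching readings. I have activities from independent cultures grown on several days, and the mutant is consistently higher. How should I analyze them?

Most people would calculate Miller units and compare the mutant directly with wild type, and that is the right approach here.

The comparison needs more care when someone has deleted a matrix biosynthesis gene from both strains to stop them clumping. That deletion can change how the regulator affects the promoter, producing an effect that is barely present in cells that make matrix. They would need to measure the reporter with and without the regulator in both backgrounds and rely on the intact pair. Your strains already have an intact pathway, and they disperse evenly, so your two strains are sufficient.

1. Use cultures grown and assayed side by side in the standing tubes, since that is where you see the thicker film.
2. Confirm from your records that each sample came from the whole vortexed culture, film included, and that the absorbances were blanked and within the instrument's linear range.
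3. Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (reaction minutes × milliliters assayed × OD600). Your even suspensions and matching aliquots support using OD600.
4. Average the aliquots from each culture. Each independent culture counts as one replicate.
5. Divide the mutant's mean activity by the wild type's for the fold change, and subtract for the absolute difference. Give both with confidence intervals, since a large ratio between very low activities can mean little.
6. Compare log activities between the strains, treating day as a block. If you grew one culture of each strain per day, a paired t-test does this.

If the increase holds up, report that the regulator reduces mxd promoter activity in standing cultures. The reporter does not tell you whether it acts directly, but you can go ahead with the data you have.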